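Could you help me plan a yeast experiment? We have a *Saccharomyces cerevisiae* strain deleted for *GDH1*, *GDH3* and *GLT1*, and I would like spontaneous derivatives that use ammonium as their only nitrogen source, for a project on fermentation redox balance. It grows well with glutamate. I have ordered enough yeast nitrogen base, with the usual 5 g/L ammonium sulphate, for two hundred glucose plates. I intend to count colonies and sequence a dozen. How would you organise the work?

Spend your first twenty plates on an ammonium series. Your recipe contains about 38 mM ammonium sulphate, which is ample for the native enzymes. A replacement, possibly the normally degradative Gdh2 working backwards, may need much more. Two hundred identical plates could all fail for that one reason.

Try 38, 75, 150 and 300 mM ammonium sulphate at the same pH, dropping any level the wild type cannot tolerate. These amounts are exploratory, since the reasoning comes from a bacterial bypass. Add a sorbitol control matched to the osmolarity of your highest level.

Spread about 10⁷ washed cells per plate, incubate at 30°C for two weeks, and take both fast and slow colonies. Scale up on whichever medium is productive. If none is, go higher where tolerance allows before adding plates, bearing in mind that another step could be limiting.

Examine copy number as well as point mutations. Recreate candidates individually and in combination, and compare their growth with wild type across the series. Finally, knock out the suspected enzyme and select again to test whether suppressors require it.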